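A neuroscientist would take it for granted that a Nissl stain shows all the neurons in a section. After high-dose spinal delivery of a fluorescent vector, however, some intensely glowing sensory neurons no longer take the stain, possibly because overexpression upsets protein synthesis. They go uncounted, and delivery is underestimated.

Haematologists can be caught too. Isolating neutrophils makes them discharge myeloperoxidase, the enzyme by which some analysers know them, and a portion land in the monocyte tally. In each case, the procedure removes the evidence of what a cell is.

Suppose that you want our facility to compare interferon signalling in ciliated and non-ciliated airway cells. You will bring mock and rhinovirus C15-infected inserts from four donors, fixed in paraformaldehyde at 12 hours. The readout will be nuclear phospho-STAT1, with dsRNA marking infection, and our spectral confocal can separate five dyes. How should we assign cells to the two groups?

Your groups will be drawn up after an insult that could change their appearance. When that happens, affected cells leave one group and contaminate the other. If we used ciliary tufts, damaged ciliated cells could vanish from their category like the neurons and reappear elsewhere like the neutrophils. Their signalling, whether high or low, would be credited to the wrong cell type.

Twelve hours of rhinovirus C infection can remove apical acetylated α-tubulin from cells that still express the ciliated-lineage factor FOXJ1. We therefore advise grouping by FOXJ1, with tubulin recorded separately as apical, dispersed or absent. Set thresholds on donor-matched mocks. Call a cell non-ciliated only if it lacks both FOXJ1 and a tuft, and count clearly tufted FOXJ1-negative cells as ciliated but flag them. Experience elsewhere is mixed, so book a pilot session to check whether infected FOXJ1-positive cells lack tufts more often than their mock counterparts.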